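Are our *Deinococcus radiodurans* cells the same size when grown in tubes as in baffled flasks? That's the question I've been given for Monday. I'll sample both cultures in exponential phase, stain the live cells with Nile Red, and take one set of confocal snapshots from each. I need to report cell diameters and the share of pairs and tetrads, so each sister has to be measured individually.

The thing that would spoil this is an invisible boundary between sisters, which would turn two cells into one large one. That is a real risk when live, exponential cells of this species are outlined by a 30-minute BADA pulse, since the wall probe can leave septa dark.

But my stain is Nile Red. It marks membranes, showing septa as well as outlines, and nobody is asking where wall is made. A second dye would add nothing I need.

I'll give both samples 15 µM Nile Red for 15 minutes at 30 °C, rinse in medium, and image them promptly at matching settings. In well-focused groups, I'll use the red partitions to distinguish sisters, note whether septa are closing or complete, and tally pairs and tetrads. Then I'll measure each cell from its membrane outline and compare vessels stage by stage, so that a different mix of stages doesn't pass for a size difference.

Monday's plan stands, with one dye and one channel.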